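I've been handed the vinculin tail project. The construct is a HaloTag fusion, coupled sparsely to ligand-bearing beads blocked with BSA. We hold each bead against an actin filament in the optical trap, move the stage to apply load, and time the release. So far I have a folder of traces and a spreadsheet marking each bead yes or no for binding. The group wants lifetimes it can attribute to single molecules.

What earned a yes in that spreadsheet? If one event was enough, I can't trust the total. HaloTag bonds covalently, but some fusion could simply stick to the BSA, grab actin once and get pulled off. That would pad the active count and might shorten lifetimes, since anchor failure adds to bond failure. Bare beads or tag alone wouldn't show it, as neither has the actin-binding domain.

So first I need mock beads with only the ligand left out. They get the same BSA, full vinculin fusion, washes and assay. I'll run protein-free beads too. The evidence for this artifact is qualitative and from one protein, so I have to find its frequency here myself.

Next, yes must mean at least two separate loaded events. I'll list one-event beads separately, leave them in the number tested and drop their lifetimes. If mocks pass, I'll wash harder or raise the cutoff. This assumes the tail survives pulling and rebinds quickly enough to watch.

How long should I wait? I'll get the rate k from repeat binders. The chance of a real molecule giving fewer than two events in time T is exp(−kT)(1 + kT). If k were one per minute, six minutes would miss under 2%, provided I verify filament contact throughout.

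Then I'll dilute to an active fraction f near 0.1. With λ = −ln(1 − f), the share of active beads carrying several molecules is 1 − λexp(−λ)/f, about 5%. I'll redo that with one-event beads included as a conservative check.

For lifetimes I want tens of events per bead, all releasing in one step. Multistep beads count as active but give no lifetimes. I'll compare their share with the prediction, as it can reach 30%.

Finally, mocks should almost never pass, activity should climb with concentration, and beads should agree on lifetime. Even then, I won't have proved the binding unit is a monomer.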